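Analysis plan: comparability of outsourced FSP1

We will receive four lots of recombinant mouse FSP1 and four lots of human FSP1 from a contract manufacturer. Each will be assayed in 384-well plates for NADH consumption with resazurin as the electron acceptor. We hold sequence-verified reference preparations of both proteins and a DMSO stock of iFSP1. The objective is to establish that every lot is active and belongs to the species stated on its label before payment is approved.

Mouse lots will not be required to resist high-dose iFSP1. Despite its human specificity in cells, 30 μM is expected to inhibit both purified enzymes substantially. We will titrate both references over 0.01–100 μM, solubility permitting, at fixed substrate concentrations. Blank-corrected rates relative to DMSO will be fitted to 1/[1 + ([I]/IC50)^h]. Species will be assigned at the geometric mean of the two IC50 values, provisionally 2 μM. Because outside evidence for that dose is limited, acceptance ranges will come from our own independent reference runs and must not overlap.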